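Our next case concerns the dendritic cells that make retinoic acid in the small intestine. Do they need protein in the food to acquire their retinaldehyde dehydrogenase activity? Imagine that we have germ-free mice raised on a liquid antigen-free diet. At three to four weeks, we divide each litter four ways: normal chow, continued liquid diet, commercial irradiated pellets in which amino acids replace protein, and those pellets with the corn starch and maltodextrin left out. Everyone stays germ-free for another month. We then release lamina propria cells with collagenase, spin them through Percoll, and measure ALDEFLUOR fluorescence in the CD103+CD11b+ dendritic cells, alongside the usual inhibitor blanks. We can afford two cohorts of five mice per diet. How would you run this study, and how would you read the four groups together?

Let's follow the signal from the food onward. Our first worry is that amino acid pellets aren't strictly protein-free. Corn starch carries roughly 0.3% protein, so it might contribute 0.1–0.2% of the diet, against about 20% protein in chow. Immune cells could notice that much. But our fourth diet removes starch and maltodextrin, the main plausible sources. For contamination to explain equal activity on both pellets, the remaining traces would have to saturate the response, which is unlikely.

Next comes vitamin A, which becomes retinoic acid and helps induce the enzyme. Some can be lost to irradiation, storage or filtration, so we check what each diet delivers. Modest losses from a supplemented diet shouldn't matter, but the liquid differs in enough nutrients that we can't blame a low signal there on protein alone.

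Then we follow the cells and dye. Digestion and Percoll leave some cells behind, but we measure fluorescence per recovered cell, so losses would have to depend on both diet and brightness to fool us. The enzyme converts the substrate into a charged product that can be pumped out, which cold assay buffer largely prevents.

So we run all four diets in both cohorts, processing littermates together and confirming sterility. We gate live CD64-negative, CD11c+MHC-II+CD103+CD11b+ cells and report intensity and percentage positive against each inhibitor blank. Chow exceeding liquid establishes the diet effect. If both pellets match chow, intact protein and starch are dispensable, and the liquid differs in something else that matters. If both stay low, protein is implicated, and we confirm by adding it back. If only the starch-free pellets are low, either the carbohydrate or its contaminating protein matters, and protein add-back helps separate them. If all four are equally active, we have no sign of a protein requirement.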